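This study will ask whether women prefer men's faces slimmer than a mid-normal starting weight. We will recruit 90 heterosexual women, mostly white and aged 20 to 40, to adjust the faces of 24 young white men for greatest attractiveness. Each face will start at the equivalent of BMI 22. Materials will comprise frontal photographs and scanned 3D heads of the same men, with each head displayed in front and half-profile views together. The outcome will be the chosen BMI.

We will answer the question separately for each format. Women take a little over one BMI unit off photographs of this kind, but leave two-view 3D faces near the starting weight on average, about 1.4 units heavier. A combined mean can therefore show a preference for slimming that belongs entirely to the photographs.

Allocation. Every woman will adjust all 24 men in both formats, with block order randomized, so that differences between raters or faces do not enter the format comparison. She will do this on two sliders, one spanning BMI 18 to 26 and the other 20 to 28.

Primary test. Using the slider centred on 22, we will calculate each woman's mean in each format and subtract 22. We will report the two group averages with confidence intervals that allow for variation among both raters and faces.

Offset. For each woman and face, we will subtract the photograph setting from the 3D setting, then average these differences within each slider range. Our advance prediction for the range centred on 22 is +1.4, although our scanning method may give another value.

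Range check. A 3D mean near 22 might express either a liking for that weight or little concern about weight. If the mean holds when the centre moves to 24, we will read it as a preference. If it follows the centre, we will suspect indifference or range bias.

Viewpoint. The half profile may carry extra information about weight. An additional front-only 3D block will be compared with two-view 3D to isolate viewpoint, and with photographs to isolate image production.

Decision. Where the offset is stable, adding it will be our first candidate for converting photograph settings, and where it is absent we will transfer them unchanged. Claims about real encounters will await judgments made in person. We will conclude that women prefer slimming only for a format whose own interval lies below 22.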